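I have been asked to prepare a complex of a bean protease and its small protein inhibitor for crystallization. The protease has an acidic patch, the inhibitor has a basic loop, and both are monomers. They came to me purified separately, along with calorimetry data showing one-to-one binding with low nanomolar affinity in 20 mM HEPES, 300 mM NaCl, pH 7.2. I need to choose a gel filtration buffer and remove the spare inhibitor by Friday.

Opposite charges make me pause over the salt. When a complex depends on a weak electrostatic contact, especially one normally reinforced by many copies in an assembly, salt screens the attraction while the column dilutes and separates the partners. Such a pair may need as little as 5 mM NaCl to stay together.

These two monomers, however, already bind tightly in 300 mM NaCl. That was measured in solution, with no avidity to disguise a weak contact. Removing salt would solve nothing, and it would invite aggregation, nonspecific binding and adsorption to the resin.

I will use our ordinary buffer of 20 mM HEPES, 150 mM NaCl, pH 7.2. I will add about a twofold molar excess of inhibitor, incubate on ice, check for precipitate and inject. Each protein will also get a run by itself. If SDS-PAGE shows that the inhibitor has moved into earlier fractions together with the protease, I will pool those fractions and concentrate them for the crystallization trays.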